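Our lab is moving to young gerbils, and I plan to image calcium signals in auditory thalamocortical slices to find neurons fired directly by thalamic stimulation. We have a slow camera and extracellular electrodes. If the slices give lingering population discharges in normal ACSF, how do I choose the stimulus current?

Cells brighten after both direct and network-driven spikes, and your camera merges them. In young mouse auditory slices, limited evidence shows that bursts can need less current than detectable direct spikes. Treat that as a risk in gerbils: test about 10–150 μA, scoring each separately in layers 4 and 5.

If early spikes plateau reliably below burst threshold, image there. Otherwise, add 40 μM APV at a current that consistently evokes bursts beforehand but none afterward. Confirm that the early field potential persists. Direct responders may still drop out, so report a possibly biased subset.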